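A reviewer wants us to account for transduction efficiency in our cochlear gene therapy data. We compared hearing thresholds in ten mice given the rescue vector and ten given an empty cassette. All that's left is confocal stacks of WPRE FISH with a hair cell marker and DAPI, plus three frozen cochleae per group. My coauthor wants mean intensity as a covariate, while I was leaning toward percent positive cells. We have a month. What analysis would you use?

I'd use percent positive hair cells, but only within the rescue group. RNA without an open reading frame tends to give faint puncta rather than filled cells, probably through nuclear retention or faster decay. Controls could then look underdosed at equal delivery, so either measure could distort the treatment effect as a covariate across groups. Check your stacks, since hair cells may differ.

1. Keep the unadjusted threshold comparison as primary.
2. Count inner and outer hair cells separately by cochlear turn, blinded, with a background-based cutoff that catches isolated puncta. Describe how far labeling extends in both groups. Report surviving cell numbers too, since rescue may change the denominator.
3. Plot threshold against percent positive in the ten rescue mice, one point per mouse, and report a Spearman correlation as supportive evidence.
4. Use the frozen cochleae for ddPCR of vector genomes per diploid genome. Three whole cochleae per group give only a rough delivery check, so show individual values.

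Tell the reviewer why WPRE signal isn't comparable between the constructs.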